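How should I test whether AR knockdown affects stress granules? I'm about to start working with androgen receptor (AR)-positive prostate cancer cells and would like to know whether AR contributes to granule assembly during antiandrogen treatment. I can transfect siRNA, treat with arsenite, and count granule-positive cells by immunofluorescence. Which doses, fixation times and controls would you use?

Run a time course under enzalutamide plus mild arsenite. Enzalutamide lowers the threshold for assembly, so the pair induces granules although neither does alone. Under that stress, AR siRNA makes LNCaP cells lag at 30 and 60 minutes. The gap fades by 75 minutes and disappears above about 100 µM arsenite, so the usual strong dose or a single late fixation would miss it.

1. Prepare parallel wells of control and knockdown cells, and verify the knockdown.

2. Pretreat with enzalutamide for 24 hours, starting at 10 µM. Then add 20 µM arsenite, a dose that works but is not an established optimum.

3. Include vehicle, enzalutamide alone and arsenite alone. Also give both groups high-dose arsenite to show that each can form granules.

4. Fix 30, 60 and 75 minutes after adding arsenite. Stain for G3BP1 with YB-1 or YTHDF3, and score the fraction of cells with granules at each time.

5. Confirm that, among the mild treatments, only the combination induces granules in control cells. If arsenite alone does, first try a lower dose. If nothing does, titrate arsenite with and without enzalutamide before deciding that your cells are not sensitized. In prostate lines other than LNCaP, the delay is not established, so let your own time course decide.

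6. Repeat any delay with an independent siRNA, and check that levels of major granule proteins are unchanged. The known delay rests on one siRNA and could reflect off-target effects or prolonged AR loss.

You can add a degrader to ask whether acute protein loss is enough, provided that the mRNA persists and you score the same early times. Removing nearly all AR protein for a few hours does not reduce granule formation. The mRNA might itself support assembly, but a degrader alone cannot establish that.

If your knockdown cells fall behind and then catch up, report delayed assembly, and do not claim that AR is required.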